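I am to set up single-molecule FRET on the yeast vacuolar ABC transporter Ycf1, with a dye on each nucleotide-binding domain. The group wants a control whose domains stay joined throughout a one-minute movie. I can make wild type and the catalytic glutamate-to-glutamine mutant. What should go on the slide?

I can't assume the mutant stays shut. This substitution traps TmrAB, yet tethered bovine MRP1 in detergent at room temperature reopens after about 30 seconds with or without it. Vanadate needs checking too, since it leaves some transporters mostly open.

For Ycf1, I'll image the mutant, wild type with vanadate and untrapped wild type, keeping ligands present. From movies spanning several untrapped closures, I'll get closed occupancy and bleaching-corrected dwell times. My control will be a sample that is mostly closed, clearly outlasts untrapped wild type and holds for the minute.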